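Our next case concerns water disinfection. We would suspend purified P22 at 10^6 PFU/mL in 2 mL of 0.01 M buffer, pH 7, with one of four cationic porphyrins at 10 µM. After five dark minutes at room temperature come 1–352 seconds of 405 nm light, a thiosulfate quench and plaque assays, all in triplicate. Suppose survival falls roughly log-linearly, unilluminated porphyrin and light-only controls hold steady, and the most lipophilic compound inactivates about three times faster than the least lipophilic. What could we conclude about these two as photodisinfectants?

We first notice that a lipophilic cation might bind to or clump virions, lowering plaque counts without any photochemistry. That would also lower the counts in our unilluminated porphyrin controls, however, and these hold steady. The stable light-only controls likewise exclude appreciable killing by 405 nm light itself. Because survival is roughly log-linear, we can fairly compare the slopes.

We conclude that both compounds photoinactivate P22, and that the most lipophilic is about three times as effective under these conditions, needing roughly a third of the exposure for the same log reduction. That practical ranking holds whether its advantage comes from closer binding, stronger absorption or more efficient singlet oxygen production.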